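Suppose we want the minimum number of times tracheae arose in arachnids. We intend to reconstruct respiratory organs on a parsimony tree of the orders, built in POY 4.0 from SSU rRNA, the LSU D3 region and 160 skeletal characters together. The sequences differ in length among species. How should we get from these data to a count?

First fix the sequence positions that secondary structure aligns, and let POY optimize only the ambiguous stretches. The reasoning starts with the molecule.

Ribosomal RNA must fold to function. Its stems often retain pairing through compensatory substitutions, which identify corresponding positions even when the bases differ. Variable loops and stem tips gain and lose bases, obscuring that correspondence.

Unconstrained optimization ignores this evidence and minimizes S(A,T) + M(T), the sequence cost of alignment A on tree T plus the morphological cost. Changing M can change the winning T and, with it, A. A clade of orders can disappear, potentially changing the count of origins. That it disappears because bases shift to suit morphology is the assumed step, likely but unproven.

Loading confident regions as prealigned removes that part of A from the search. Enter each ambiguous region as its own unaligned fragment, using equal costs, fifth-state gaps and a morphology weight of one. The procedure as a whole steadies ordinal relationships across matrices, which does not establish accuracy. Count tracheal origins on the constrained combined tree.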